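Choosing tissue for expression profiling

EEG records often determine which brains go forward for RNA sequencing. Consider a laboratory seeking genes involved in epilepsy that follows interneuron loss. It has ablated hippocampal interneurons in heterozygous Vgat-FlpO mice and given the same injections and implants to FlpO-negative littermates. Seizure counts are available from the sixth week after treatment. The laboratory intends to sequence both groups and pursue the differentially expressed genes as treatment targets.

The gene list will inherit every difference between these groups, including genotype. Vgat-FlpO heterozygotes can have spontaneous seizures after virus injection and electrode implantation even with their interneurons intact. Weeks after ablation, seizure rates may look much like this background. The proposed contrast therefore mixes cell loss with the insertion and any epilepsy already present.

Establish the ablation effect before sequencing. Randomize identically operated carriers to inducible ablation or control treatment. Allow two weeks of recovery, collect at least one week of continuous baseline video-EEG, and record through treatment and four further weeks or until tissue collection, whichever is later. For each week, subtract the controls' mean change in seizure frequency from that of the ablated mice. Then sequence these two carrier groups, keeping controls that seized.

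Evidence for the background susceptibility is narrow, and the concern recedes if well-monitored control carriers stay seizure-free. Where baseline seizures occur, the genes relate at most to the worsening of epilepsy. Tissue already collected should be reported as unable to separate ablation from the line's susceptibility.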